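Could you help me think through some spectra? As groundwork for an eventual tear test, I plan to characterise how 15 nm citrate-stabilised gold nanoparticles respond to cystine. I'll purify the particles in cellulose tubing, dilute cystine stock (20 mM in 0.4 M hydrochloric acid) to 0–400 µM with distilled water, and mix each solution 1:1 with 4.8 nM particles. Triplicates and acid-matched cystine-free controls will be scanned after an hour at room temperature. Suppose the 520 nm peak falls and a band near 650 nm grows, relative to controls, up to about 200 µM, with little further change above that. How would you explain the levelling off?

The 650 nm band reports plasmon coupling between neighbouring particles, so I am measuring aggregation, whatever causes it. Tear salts, glucose and urea are absent here and cannot explain the plateau.

Acid deserves more thought because it rises with cystine. After mixing, the 200 and 400 µM solutions give 2 and 4 mM HCl, roughly pH 2.7 and 2.4, which protonates citrate and weakens repulsion. If cystine did nothing, however, samples would match their controls. Acid could still flatten the difference by aggregating the upper controls, which I would see directly in their raw spectra.

Could the surface simply fill at 200 µM? With 2.4 nM particles of about 700 nm² each, I estimate that a monolayer takes roughly 4 µM cystine, against 100 µM present after mixing. Coverage may be approaching its equilibrium limit, but the bend does not count binding sites.

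I would explain the levelling off as saturation of cystine-induced aggregation. By about 200 µM, most particles have joined clusters within the hour, so extra cystine has few left to recruit and further cluster growth changes the spectrum little. The plateau's position is specific to this acidity, particle concentration and incubation time.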